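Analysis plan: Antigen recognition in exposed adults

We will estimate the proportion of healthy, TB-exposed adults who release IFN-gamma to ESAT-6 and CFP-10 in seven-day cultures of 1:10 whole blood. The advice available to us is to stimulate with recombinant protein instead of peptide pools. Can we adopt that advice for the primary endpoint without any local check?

No, a check is required, because results vary across laboratories and protein signal may be partly nonspecific. In these cultures, pools that work overnight elicit little or no IFN-gamma from most donors, while proteins elicit far more. We will first test both formats at day 7 in a few known responders and unexposed donors, alongside a similarly prepared, endotoxin-matched irrelevant protein, and confirm the pools overnight. Any signal in negative controls will be resolved. Unless the pools work at day 7, the primary endpoint will use protein at 5 µg/mL.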